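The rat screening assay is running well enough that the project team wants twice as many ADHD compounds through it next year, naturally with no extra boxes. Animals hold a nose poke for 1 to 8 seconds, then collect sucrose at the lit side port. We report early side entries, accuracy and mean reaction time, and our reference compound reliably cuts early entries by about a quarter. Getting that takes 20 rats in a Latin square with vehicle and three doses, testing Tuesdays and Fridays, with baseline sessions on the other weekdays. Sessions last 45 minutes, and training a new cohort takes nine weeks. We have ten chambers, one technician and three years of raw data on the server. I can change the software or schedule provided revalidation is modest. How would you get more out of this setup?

I'd look for a more sensitive readout first, since halving the error variance roughly halves the rats needed. Early side entries miss withdrawals where the rat pokes back in, which can be several times more frequent if unpenalized. If you logged those, count them per trial as a separate measure alongside side entries, splitting short and long holds. They may not be more drug sensitive, so resample your reference studies to see whether ten rats match your current power.

Also truncate those sessions to 25 or 30 minutes. If the effect survives, you can add squads, provided your technician can cover the dosing. Confirm the changes with one reference run.

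Failing that, test two compounds at two doses against a shared vehicle, taking five test days instead of eight, and reserve full curves for hits. Reuse cohorts while baselines and reference responses hold, and train replacements in advance.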